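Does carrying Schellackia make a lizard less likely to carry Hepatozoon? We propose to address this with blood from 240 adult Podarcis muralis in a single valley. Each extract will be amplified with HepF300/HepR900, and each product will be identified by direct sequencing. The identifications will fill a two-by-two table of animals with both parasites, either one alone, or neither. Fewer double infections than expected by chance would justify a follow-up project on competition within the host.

A table filled straight from the traces could suggest competition where there is none. A lizard carrying both parasites can yield a clean Schellackia read, which would move it out of the very cell we care about. Only a few Podarcis co-infections document this, so its frequency is unknown. The reverse may also happen if traces simply follow the more abundant template. We will therefore classify animals as follows.

1. Enter every Schellackia or Lankesterella read as "eimeriorinid present, Hepatozoon undetermined", regardless of trace quality. Do not treat a Hepatozoon read as excluding Schellackia.

2. Run melt-curve qPCR with JM4_F/JM5_R on all 240 blood extracts. The conventional PCR misses around a quarter of the Hepatozoon infections detectable by qPCR, and retesting only the Schellackia carriers would search one group harder than the other.

3. Use 2 µl of DNA at 10 ng/µl in each 20 µl reaction, plasmid standards from 5 to 500,000 copies, and a cutoff at cycle 35. Put a blank and a known Hepatozoon positive on every plate.

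4. Locate the Hepatozoon melt peak, near 81°C, from our own standard. Mixed samples show an additional peak about 1–2.5°C higher, which we will sequence to verify and identify.

5. Call a Schellackia carrier co-infected when it gives the Hepatozoon peak or sequence. Amplification by itself could come from Schellackia. With neither result and sound controls, enter Hepatozoon as "not detected".

6. Test a second blood extract from all Hepatozoon-negative animals, since one extract misses some light infections.

7. Calculate the expected number of co-infections as H × S / 240, where H and S are the totals positive for each parasite. Apply Fisher's exact test twice, counting unresolved animals first as Hepatozoon-negative and then as positive.

If a significant shortage of detected co-infections remains in both versions, we will propose the follow-up. Otherwise, we will report no clear evidence of a negative association.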